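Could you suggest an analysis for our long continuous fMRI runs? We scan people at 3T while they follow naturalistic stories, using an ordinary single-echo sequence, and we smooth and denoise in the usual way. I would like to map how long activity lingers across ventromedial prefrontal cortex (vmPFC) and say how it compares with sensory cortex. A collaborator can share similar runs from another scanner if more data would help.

Please get those runs, and keep them separate from yours. A plain autocorrelation map can mislead in vmPFC, because poor signal near the sinuses appears to act as slow noise. The weakest voxels can therefore seem to linger longest, even after standard denoising, and signal quality may account for around half of the spatial variation.

1. Make a temporal signal-to-noise ratio (tSNR) map by dividing each voxel's mean by its standard deviation over time. Save the mean before denoising strips it away.

2. Obtain autocorrelations for lags up to about 100 seconds, or longer if they have yet to flatten. Summarize regions by the median across voxels.

3. Model each curve as a·exp(−bt) + c. Its decay time to 0.1 is ln[a/(0.1 − c)]/b. Mark curves with c ≥ 0.1 as never crossing, and try other cutoffs.

4. Plot decay time against tSNR. Other groups have had mixed results, so this tells you whether the problem affects your scans. A downward slope is the warning sign.

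5. Regress decay time on tSNR within each dataset, then correlate your residual map with your collaborator's. This step matters most. A match shows reliable organization beyond tSNR, although artifacts that follow anatomy can match as well.

6. Compare vmPFC with a well-imaged sensory area in the same people, and repeat using voxels of similar tSNR. Base your claim on which region is slower, since vmPFC durations can differ twofold between acquisitions. The same goes for the persistence of multivoxel patterns.

7. Vary the smoothing and high-pass filter. Stronger filtering or multi-echo denoising could weaken the dependence, and unsmoothed, high-resolution images could reverse it. Bear in mind that filtering also discards slow neural activity.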